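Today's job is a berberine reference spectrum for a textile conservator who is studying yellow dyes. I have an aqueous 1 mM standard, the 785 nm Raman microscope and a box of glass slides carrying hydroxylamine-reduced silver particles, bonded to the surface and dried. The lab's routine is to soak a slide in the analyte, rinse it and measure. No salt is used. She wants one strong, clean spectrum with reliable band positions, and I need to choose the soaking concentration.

Berberine, silver and no salt make me pause over the dose. In a liquid colloid, berberine has to aggregate the particles itself, so its concentration decides which aggregates form. There the signal peaks near 1 µM, vanishes at 0.1 µM and is several times weaker at 10-100 µM. I would be looking for the strongest extinction band near 700 nm.

But these particles are bonded to glass. Their spacing was set when the slides were made, and berberine cannot gather them into clusters or keep them dispersed. That cause of a peak is absent. More berberine should fill more of the existing sites until the signal levels off, so the ordinary choice of a saturating concentration is right.

1. I'll make 10 mL of 10 µM berberine by diluting 100 µL of the standard with water. That should give generous coverage on a small slide.
2. I'll soak one slide for the lab's usual time, with a second from the same box in pure water as a blank.
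3. I'll rinse both briefly to remove loose material and let them dry under a cover.
4. I'll check the wavenumber calibration against silicon, since band positions are what she needs.
5. I'll start at low laser power and repeat an exposure on one spot to make sure the dye isn't being damaged.
6. I'll collect spectra from several spots, because the silver layer may be uneven, and measure the blank with the same settings.
7. I'll remove cosmic spikes, subtract the baseline and average the spectra. I'll check for the berberine band in the 1242-1308 cm⁻¹ region and flag anything that also appears in the blank.

If the spectrum is faint, I'll check the focus and the slide's condition, then try a longer soak or a stronger solution. Otherwise I'll send her the average, the band list and the preparation details.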